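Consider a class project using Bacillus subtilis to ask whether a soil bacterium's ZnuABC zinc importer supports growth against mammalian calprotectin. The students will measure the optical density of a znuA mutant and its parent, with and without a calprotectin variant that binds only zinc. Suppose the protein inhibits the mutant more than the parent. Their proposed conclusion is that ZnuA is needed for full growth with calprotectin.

Question 1. Would the result support that conclusion?

It would support a conclusion about the variant only. Native calprotectin has two zinc-binding sites, one of which also captures manganese or ferrous iron, so it creates a different metal environment. In Staphylococcus aureus Newman, deleting the importer component AdcA reduces growth relative to the parent with zinc-only protein, but has no detectable effect with wild-type protein.

Question 2. Does it follow that the Bacillus defect would disappear with wild-type protein?

No. The mismatch is known for Newman at 480 µg/ml in one broth and buffer medium, and isn't established for Bacillus. To check, grow both strains in parallel with each protein at an identical, partly inhibitory dose. Normalize to protein-free growth and calculate mutant divided by parent. Unequal ratios show that the protein chosen matters.

Question 3. Which experiment answers the original question?

Compare the strains across several doses of wild-type calprotectin, adding a mutant that also lacks any second zinc importer to reveal backup roles. The students should base their conclusion on that series and list the variant result separately.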